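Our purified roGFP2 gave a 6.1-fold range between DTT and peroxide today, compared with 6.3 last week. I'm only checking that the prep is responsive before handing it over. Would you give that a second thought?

No, 6.1 against 6.3 is a difference of about 3%, well within ordinary variation from pipetting, blank subtraction and the instrument. A roughly sixfold range shows that your roGFP2 is responding well, so hand it over. Include both values and the wavelengths you used, since the recipient's range will depend on their optics.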